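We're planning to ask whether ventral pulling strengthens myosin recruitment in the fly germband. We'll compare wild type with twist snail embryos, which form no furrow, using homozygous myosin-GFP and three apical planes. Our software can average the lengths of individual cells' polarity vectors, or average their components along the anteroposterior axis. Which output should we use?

Notice that one output depends on direction as well as strength, and your perturbation can change direction. Whenever two routes lead to a high score, a group using one can be mistaken for a group using the other. Psychologists meet this after swapping the rewards for two options: people with strong habits keep picking the worse one and are labelled exploratory.

Your equivalent of habit is rotation. The furrow can turn myosin-rich junctions towards the dorsoventral axis, increasing the projected component with no new myosin. A 30° misalignment halves that component, so the mutants could appear badly deficient in recruitment. Labs have obtained mixed results, so find out what your embryos do.

Use the individual lengths, which are the unprojected amplitudes. Compare these and their rate of change from extension onset, counting embryos as replicates. Noise inflates amplitude, so estimate its floor in each genotype by shuffling intensities among each cell's junctions. Then compare the enriched junctions' absolute deviation from the dorsoventral axis as a separate result.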